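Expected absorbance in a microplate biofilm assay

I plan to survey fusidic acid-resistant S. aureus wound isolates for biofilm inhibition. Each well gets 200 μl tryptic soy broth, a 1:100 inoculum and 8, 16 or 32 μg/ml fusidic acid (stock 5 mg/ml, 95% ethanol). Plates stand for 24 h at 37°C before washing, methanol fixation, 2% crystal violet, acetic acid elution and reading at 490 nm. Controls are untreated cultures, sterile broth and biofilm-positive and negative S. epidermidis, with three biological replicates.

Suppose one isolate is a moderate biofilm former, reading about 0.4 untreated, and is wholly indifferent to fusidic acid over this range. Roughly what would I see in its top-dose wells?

An isolate indifferent to fusidic acid could still respond to its solvent. Reaching 32 μg/ml from a 5 mg/ml stock takes 1.28 μl per 200 μl well, giving about 0.6% ethanol by volume. The lower doses carry about 0.15% and 0.3%, while untreated wells contain none.

Ethanol can alter S. aureus biofilm, usually increasing it, with the size of the response depending on the strain. Pronounced stimulation and growth inhibition are mainly expected at concentrations of a few percent, however. At 0.6%, growth over 24 hours in rich broth should be nearly unaffected. Halving the reading and mimicking convincing inhibition is therefore very unlikely. A small rise is more credible and could obscure a weak drug effect in a sensitive isolate, but a doubling would be an unusual response. Bringing all doses and a drug-free control to 0.6% ethanol would account for this at little cost.

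The wavelength also deserves a check, since crystal violet absorbs most strongly near 590 nm. Reading at 490 nm reduces sensitivity, but absorbance still scales with the amount of eluted dye. The untreated value of 0.4 is measured at that same wavelength, so this introduces no difference between treated and untreated wells, and it should leave adequate signal above a well-washed broth blank.

The top-dose wells should read about 0.4, much like the untreated ones. A rough practical range is 0.3 to 0.5, allowing for washing variation and perhaps a slight upward nudge from ethanol. The isolate should still appear to be a moderate biofilm former with no meaningful inhibition.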